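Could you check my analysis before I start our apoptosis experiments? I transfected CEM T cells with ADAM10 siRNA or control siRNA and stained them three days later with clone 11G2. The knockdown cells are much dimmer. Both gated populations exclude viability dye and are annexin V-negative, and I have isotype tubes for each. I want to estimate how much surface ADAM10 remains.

Antibody fluorescence tracks abundance when the epitope is equally accessible in both samples. With 11G2, that can fail on apoptotic cells, probably because exposed phosphatidylserine brings the binding site too near the membrane. Both of your populations are annexin V-negative, so the ordinary analysis is appropriate.

Use the same saturating antibody concentration and cytometer settings throughout. Subtract each isotype median from its 11G2 median, divide the knockdown value by the control value, and multiply by 100. Report that as the percentage of surface ADAM10 remaining, with its spread across independent transfections.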